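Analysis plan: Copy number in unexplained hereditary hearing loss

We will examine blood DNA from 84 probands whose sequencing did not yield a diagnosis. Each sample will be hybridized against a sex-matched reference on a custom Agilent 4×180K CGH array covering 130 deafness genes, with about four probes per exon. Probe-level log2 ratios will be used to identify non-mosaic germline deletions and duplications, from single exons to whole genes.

Calling will use ADM-2 at threshold 6 without Fuzzy Zero. A stricter threshold could halve true detections, since single-exon events often score marginally while extended, shallow artifacts score well.

Candidates must span at least two probes, with |mean log2 ratio| above 0.3. At least one third of probes, and two in three-probe intervals, must reach +0.5 for duplications or −0.8 for deletions. Two reviewers will inspect all profiles, including uncalled exons. Because support for these cutoffs is limited, we will first check them against small known variants and previously refuted calls.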